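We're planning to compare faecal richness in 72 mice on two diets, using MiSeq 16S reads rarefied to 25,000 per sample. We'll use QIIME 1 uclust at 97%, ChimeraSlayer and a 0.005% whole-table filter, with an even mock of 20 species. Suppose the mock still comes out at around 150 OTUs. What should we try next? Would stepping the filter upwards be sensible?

Unequal depth is the usual suspect in richness comparisons, but your rarefaction covers that.

My concern is tuning a limit on material that has nothing small to lose. The control keeps improving while weak, real signals disappear elsewhere. The same happens in cell sorting, when discarding bacteria undetected before the sort eliminates rare but authentic binders of the sorting probe.

Your mock's members are all abundant, whereas many gut taxa are scarce. A mock-derived cutoff can roughly halve faecal richness. Not all of that loss is real taxa, but a diet effect could go with it.

So don't step the filter up to reach 20. Compare segments of the surplus sequences with the mock references: mosaics indicate chimeras that ChimeraSlayer missed, while matches to mouse libraries suggest contamination. Then change pipeline. Uclust can produce hundreds of spurious OTUs, against roughly a dozen or fewer with UPARSE, mothur or a denoiser. Keep 0.005% as your default, inspect the mouse samples at nearby cutoffs with diets concealed, and lower it if credible OTUs abundant in a few animals drop out.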